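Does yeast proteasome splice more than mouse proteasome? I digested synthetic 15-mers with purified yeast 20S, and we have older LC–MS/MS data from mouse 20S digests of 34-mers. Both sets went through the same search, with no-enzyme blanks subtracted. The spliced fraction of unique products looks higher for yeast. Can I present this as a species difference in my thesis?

Best answer: Not yet, because shorter substrates alone could explain it. They yield proportionally more products retaining an original end, and those run about half spliced, versus roughly one in eight internal products. These levels may differ in yeast, so calculate both yourself, counting a product as terminal if either partner includes the substrate's first or last residue. Compare within classes, ideally on shared substrates.

Your blanks also miss false splices cut from synthesis impurities. Search undigested stocks for faulty precursors, discard products with matching junctions, and confirm key hits using independently synthesized substrate.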